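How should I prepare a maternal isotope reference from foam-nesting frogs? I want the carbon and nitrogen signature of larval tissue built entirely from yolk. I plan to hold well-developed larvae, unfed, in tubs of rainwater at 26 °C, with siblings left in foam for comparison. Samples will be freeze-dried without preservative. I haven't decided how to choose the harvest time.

**Best answer**

People usually worry about preservatives shifting isotope ratios, but freeze-drying without them avoids that.

I'd question a reference whose purity rests on your not adding anything. Samples and their surroundings can supply the omitted ingredient, leaving a blank that is partly treated. A shortened DNA-unwinding enzyme, for instance, can run without added ATP, probably because it brings bound nucleotide through purification.

Your possible supply is the microbes, film and debris in the tubs. Anything swallowed could pull the reference toward the tub's signature, and you would mistake that for the mother's. Waiting until the yolk vanishes gives it more opportunity.

Let the guts set your harvest time. Larvae given no food in apparently clean water can fill their guts and defecate within two days, while siblings in foam remain packed with yolk. The evidence comes from one species, and how much becomes tissue is unknown. Sample at transfer and every few hours at first, examining both groups from below under a dissecting microscope. Score yolk, foreign contents and feces separately, and harvest before anything foreign appears, dissecting away the remaining yolk. Purging later won't remove assimilated food. If the aquatic larvae are bigger, don't take that as better yolk use until you've seen inside both groups.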